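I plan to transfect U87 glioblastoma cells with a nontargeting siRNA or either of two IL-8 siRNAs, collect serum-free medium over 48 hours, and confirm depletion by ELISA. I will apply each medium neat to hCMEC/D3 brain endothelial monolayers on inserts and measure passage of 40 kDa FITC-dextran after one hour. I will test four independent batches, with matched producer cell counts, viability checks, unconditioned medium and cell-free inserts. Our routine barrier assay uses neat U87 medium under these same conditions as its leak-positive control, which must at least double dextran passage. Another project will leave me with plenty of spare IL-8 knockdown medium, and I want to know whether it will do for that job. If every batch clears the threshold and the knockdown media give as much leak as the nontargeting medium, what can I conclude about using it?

The job of this control is to show that the monolayers can become leaky and that the assay detects it. That requires at least a doubling of dextran passage, whichever component of the medium is responsible. I will be testing the medium neat, on the same cells and under the routine conditions, so the experiment measures the very property I need.

Transfection could leave siRNA and reagent in the collected medium, and both would then reach the endothelium. An hour is too short for appreciable silencing there. Residual reagent, or factors released by stressed U87 cells, might add to the leak in the knockdown and nontargeting media alike. That would complicate a claim about mechanism, but the control makes no such claim, and the matched counts and viability checks argue against the medium being merely the debris of dying cultures.

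Could the signal rise without any change in the barrier? The cell-free inserts should reveal an effect of the medium on dextran fluorescence or passage through the filter. Unconditioned medium accounts for the medium change and the hour without serum. Breakdown of the tracer into small fluorescent pieces is unlikely in an hour, as I have no reason to expect U87 cells to secrete anything that cuts dextran. A doubling against those controls should be real leak.

Some IL-8 will survive the knockdown, and the endothelial cells can make their own. The remainder might be enough for a full response, or VEGF and other factors might drive neat medium to a plateau that hides the loss. Equal leak therefore would not show that IL-8 plays no part. None of these possibilities hurts the intended use, though, since I will only be using the medium neat. A response on a plateau would, if anything, make a steadier control.

With two siRNAs, depletion confirmed by ELISA and four independent batches all clearing the threshold, a lucky preparation is an unlikely explanation. If the results come out that way, I can be confident that the knockdown medium does the job under our routine conditions, and I will go ahead and use the spare medium as the leak-positive control.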